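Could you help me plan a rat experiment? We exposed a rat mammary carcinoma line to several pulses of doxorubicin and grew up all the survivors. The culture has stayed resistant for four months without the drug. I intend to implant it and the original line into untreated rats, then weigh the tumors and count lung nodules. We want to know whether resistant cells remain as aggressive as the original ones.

Plan to identify which cells build each lesion. Your culture can stay resistant while harboring many parental-like cells, and in untreated rats those could supply nearly all the growth, making resistant cells look aggressive.

Before implanting, find a heritable DNA-content or copy-number difference, or barcode clones whose resistance you have checked. Measure the resistant population's fraction in the implanted batch and in every tumor and accessible nodule. Exclude host cells with a tumor-specific marker, since both are rat. Compare the fractions, and attribute aggressiveness only to populations you recover.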